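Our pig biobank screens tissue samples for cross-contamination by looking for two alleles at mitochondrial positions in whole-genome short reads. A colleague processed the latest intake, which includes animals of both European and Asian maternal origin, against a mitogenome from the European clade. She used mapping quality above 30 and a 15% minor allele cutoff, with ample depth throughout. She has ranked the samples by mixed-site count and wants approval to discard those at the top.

The intake spans two deep maternal clades, yet the only reference is European. Pigs with Asian mitochondria can therefore be expected to score higher even when their tissue is clean. Ample depth and her cutoffs do not remove this inflation, so the ranking may partly measure ancestry. Each sample needs a count against its own clade before anything is thrown away.

She should first use the current mapping to make a coding-region tree and place every sample, however noisy. Breed labels will not do, because many European breeds carry Asian mitochondria. Next she should pick a complete sequence near the base of each clade, free of gaps, nonsense variants, clustered reversions and excess private mutations.

The whole intake should then be mapped to each sequence in separate, identical runs. Suitable settings are properly paired primary alignments with duplicates removed, mapping quality above 30, minimum base quality 20, minimum depth five and a minor allele fraction of 0.15 or more.

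For each run, she should tally mixed and missing coding positions, then use a paired rank test to compare references within each clade. Higher counts on the opposite clade's reference in both directions indicate mapping bias. This check matters because the supporting evidence is narrow and lacks independently validated calls. The effect may also be weaker when nuclear sequence is included in the reference.

From then on she should use only the clade-matched alignments, starting with a fresh comparison of the clades. For both mixed and missing counts, the exclusion limit is Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles. The clades can share a limit if their distributions agree, and otherwise each needs its own. Any heteroplasmy summary should show results before and after exclusion.

Samples that still fail deserve follow-up, although nuclear copies or real heteroplasmy could also explain them.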